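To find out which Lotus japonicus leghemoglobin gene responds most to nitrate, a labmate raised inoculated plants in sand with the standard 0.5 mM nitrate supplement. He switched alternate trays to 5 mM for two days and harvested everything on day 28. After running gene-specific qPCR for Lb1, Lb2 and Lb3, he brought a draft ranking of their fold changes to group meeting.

The ranking may mislead, because the supplement acts unequally on the three genes. After a couple of days at 0.5 mM, expect Lb1 to lose somewhat over half its transcripts, Lb2 about half and Lb3 about a third. The most sensitive gene thus has the most response hidden in his comparison trays, which can narrow or reorder the differences.

He should sow again and withhold all nitrogen from inoculation, letting the nodules feed the plants. On day 26, trays should either stay at zero or receive 0.5 mM KNO₃, 5 mM KNO₃ or 5 mM KCl. After harvesting together on day 28, he should normalize to two stable reference genes and rank by the ratio of expression at zero to expression at 5 mM. For each gene, the ratio of zero to 0.5 mM gives the factor by which a briefly supplemented control would understate repression. The KCl trays should resemble the zero trays.

Those rough losses rest on limited, short-term evidence, so he should rely on his own ratios. The ranking will concern transcripts and will not establish changes in protein or fixation.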